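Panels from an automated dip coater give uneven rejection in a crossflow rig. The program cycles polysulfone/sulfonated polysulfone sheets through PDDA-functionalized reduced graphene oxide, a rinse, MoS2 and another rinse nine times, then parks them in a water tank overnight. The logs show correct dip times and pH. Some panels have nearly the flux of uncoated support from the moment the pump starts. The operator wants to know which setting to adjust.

Change the end of the program so that panels are removed after the final rinse, dried at 60 °C for 10 minutes, and only then placed in the tank. Parking them wet avoids pore collapse, but a never-dried multilayer can separate from this support during soaking, whether it was dipped by hand or by machine. Adjusting the crossflow cannot restore coating already lost, so look for brown fragments in the tank.

Never leave panels hanging in air overnight, because a dehydrated support loses its permeability. With a nanosheet polycation, the timed step should reduce an intact panel's permeability by only about twenty percent.

The adhesion evidence comes from watching soaked films and does not establish durability under shear. Immerse heated and unheated strips, and select the lightest drying that leaves no bare areas. In the rig, measure volume/(area × time × transmembrane pressure) for coated and plain panels with and without heating. Loss exceeding that of the plain panels suggests restacking. Accept the revised program once steady-state polyethylene glycol rejection survives both storage and crossflow.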